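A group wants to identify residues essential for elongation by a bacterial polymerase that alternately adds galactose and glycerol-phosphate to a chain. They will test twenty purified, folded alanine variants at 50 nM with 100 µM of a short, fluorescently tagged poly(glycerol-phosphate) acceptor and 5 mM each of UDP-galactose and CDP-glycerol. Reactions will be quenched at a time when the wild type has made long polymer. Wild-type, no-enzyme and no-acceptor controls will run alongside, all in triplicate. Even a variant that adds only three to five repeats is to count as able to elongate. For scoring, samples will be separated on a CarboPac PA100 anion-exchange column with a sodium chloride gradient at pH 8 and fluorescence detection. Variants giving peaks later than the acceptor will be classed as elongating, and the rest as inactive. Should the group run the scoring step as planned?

The reactions leave ample room for elongation. Each donor is present at fifty times the acceptor concentration, enough for about fifty repeats per chain on average. There are 2,000 acceptors per enzyme, so a weak variant may convert only a small share, but fluorescence is sensitive and the untagged nucleotides should not obscure its products. The variants are folded, and the controls will expose fluorescent contaminants or changes that occur without enzyme.

The scoring rule, however, assumes that every extended chain elutes later. At pH 8, galactose is uncharged, so binding depends mainly on the phosphates. The acceptor carries one negative charge per glycerol-phosphate unit of about 154 daltons. Each new repeat adds one charge with about 316 daltons, half of that mass being neutral sugar. Total charge therefore rises while charge density falls. Retention depends on both, because bulky, widely spaced units engage the resin less effectively and can hinder the contacts already there.

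For long polymer, the many added charges should prevail. For three to five repeats, the balance is uncertain, and products could elute later, overlap the acceptor or even precede it. The wild-type control cannot settle this, since it is quenched after passing through those lengths. It could give a convincing late peak while the rule failed for exactly the short products the group wants to count.

Such a variant would be called inactive, and a residue that merely supports speed or processivity would be declared essential. Triplicates would reproduce the mistake. Simply accepting any shifted peak would also mislead, because a variant that adds one galactose and stops has changed the acceptor without elongating it.

The column may well prove adequate, but the group should not apply the rule untested. They should first run a brief wild-type time course, identify the products with one to five repeats by mass spectrometry, and score variants against those positions, wherever they fall. If those products overlap the acceptor, apparently inactive variants should be checked by mass before any residue is called essential.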